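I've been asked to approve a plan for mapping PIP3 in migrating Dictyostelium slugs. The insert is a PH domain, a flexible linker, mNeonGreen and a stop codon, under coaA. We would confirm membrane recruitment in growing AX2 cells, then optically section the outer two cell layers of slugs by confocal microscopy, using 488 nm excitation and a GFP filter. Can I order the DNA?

Scattering in thick tissue needn't hold me up, as we only want the outer layers. What bothers me is that the quality check comes before the cells differentiate, and the measurement after. Protein turnover changes in between, so passing the first says little about the second.

If this probe dwindles on the way, I'll see recruitment in a handful of slug cells and might decide that PIP3 signalling is confined to them. And I do have a specific reason to fear that. In this organism, mNeonGreen with its own C-terminus free can work during growth yet largely vanish in slugs. Degradation is the suggested explanation, and not every lab sees the loss, so I need to test ours.

I'll order two more inserts: mNeonGreen-linker-PH, and PH-linker-Achilles, which suits our existing optics. Reversal is only known to help Lifeact, and our domain may dislike a tag in front. With vector, promoter and settings matched, I'll compare the background-subtracted signal each keeps from growth into about ten slugs. If the mNeonGreen-first probe localizes properly and holds up as well as Achilles, I'll use it. If the tag must come last, I'll use Achilles.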